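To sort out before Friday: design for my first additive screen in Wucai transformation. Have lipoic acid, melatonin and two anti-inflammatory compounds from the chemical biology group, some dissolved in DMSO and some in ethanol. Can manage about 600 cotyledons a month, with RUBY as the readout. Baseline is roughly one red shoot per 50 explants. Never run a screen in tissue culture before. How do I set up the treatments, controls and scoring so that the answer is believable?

I'll screen on red callus and confirm on shoots, because 100 explants yield only about two red shoots, too few to compare.

Each month allows six arms of 100: four compounds, a vehicle control and a solvent-free control. Matching the first five at 0.1% DMSO plus 0.1% ethanol lets them share one control. I'll start with 25 µM lipoic acid, 50 µM melatonin and 10 µM of each unknown, after a quick toxicity check.

Before rejecting anything, I'll test germination, co-cultivation and shoot induction separately, one stage per month. Germination goes first, since anti-inflammatories may need to lower defences before infection, as tenoxicam seems to in Chinese cabbage.

I'll run four independent infections per stage, randomising pooled seed or cotyledons across coded plates before treatment, and analyse with infection as a block. At three weeks I'll score blind for stable red sectors and browning, and at four for shoots per explant.

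The best compound and timing then face vehicle at 300 explants each for two months, enough to detect roughly a tripling of red shoots.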